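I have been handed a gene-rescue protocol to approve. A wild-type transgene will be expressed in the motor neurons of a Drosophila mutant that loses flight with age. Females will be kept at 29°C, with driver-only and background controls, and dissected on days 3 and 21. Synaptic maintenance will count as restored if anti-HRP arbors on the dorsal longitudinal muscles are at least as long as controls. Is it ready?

The pass mark bothers me, because it can be met without achieving what we intend to claim. Whenever success has several requirements and I score only an undemanding one, partial failures get counted as cures. Hormone-deficient fly larvae fed cholesterol can get through one moult, probably using residual enzyme activity, and be called rescued although they then stall.

Our undemanding requirement is having neuronal membrane, which is all that HRP reports. In mutants of this kind, arbors often stay level or grow as their synapses deteriorate. The unrescued mutant might therefore pass, and we could declare that a useless transgene works. Nor can I just reverse the criterion, because length moves in different directions with different backgrounds and perturbations.

So it is not ready. The fraction of boutons retaining Synapsin and dPak is the more consistent measure, and I will make it primary. We will co-stain at both ages, image the same region of fiber D through thirty 1 µm slices, and pick boutons from HRP alone. Thresholds will come from young controls. I will accept rescue if the transgene reduces the age-related marker loss relative to driver-only mutants, and claim restored function only if flight improves too.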